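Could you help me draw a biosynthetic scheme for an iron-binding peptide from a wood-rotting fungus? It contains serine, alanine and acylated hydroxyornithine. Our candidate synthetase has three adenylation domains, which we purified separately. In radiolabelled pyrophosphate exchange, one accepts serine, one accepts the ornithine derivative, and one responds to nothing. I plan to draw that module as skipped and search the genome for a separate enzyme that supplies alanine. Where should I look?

Hold off on the search, because both the skipped module and the extra enzyme rest on one negative. Exchange depends on the adenylate returning to ATP, and a functional domain may do too little of that to register.

First, put the silent domain through your full panel using hydroxylamine trapping, which reports forward activation. Use 10 µM protein, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris at pH 8. After 16 hours at 30 °C, add acidic ferric chloride, spin and read at 540 nm. Run a no-amino-acid control and individual no-enzyme blanks. Your ornithine derivative binds iron itself, so test it by MS.

Second, load the best candidate onto a construct that includes the module's phosphopantetheinylated thiolation domain. Offer only about two equivalents each of amino acid and ATP, as surplus can produce multiply loaded protein. One alanine would add 71.08 Da to the intact mass.

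Third, draw the scheme. If alanine loads, you need no outside enzyme to explain it. If nothing responds, examine folding, boundaries and missing substrates before proposing skipping.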